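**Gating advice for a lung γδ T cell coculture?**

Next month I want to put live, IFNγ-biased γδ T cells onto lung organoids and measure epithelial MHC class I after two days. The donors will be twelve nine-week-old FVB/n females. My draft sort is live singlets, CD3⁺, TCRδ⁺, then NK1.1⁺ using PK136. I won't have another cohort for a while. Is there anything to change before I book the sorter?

**Best answer**

Change the last gate. NK1.1 favors the CD27⁺, IFNγ-biased subset in C57BL/6J, but in FVB/n lung it is brighter on CD27⁻, IL-17-biased cells, notably Vγ6⁺ cells. Your organoids would probably get the wrong partners. That pattern comes from one colony, so test yours:

1. Pool some lungs for a pilot. Budget roughly 5,000 sorted γδ T cells each, of which a minority will be CD27⁺.
2. Give the cells three hours in PMA, ionomycin and brefeldin A. Run unstimulated cells and C57BL/6J cells alongside.
3. Stain NK1.1, CD27 (LG.3A10), IFNγ and IL-17A in the same sample, with your existing parent gates and fluorescence-minus-one controls.
4. Accept a marker only if its positive fraction has a higher percentage of IFNγ producers and a lower percentage of IL-17A producers than all γδ T cells.

CD27 is the replacement to try first, although its purity and recovery in FVB/n aren't established and it may leave some producers behind. If it passes and NK1.1 fails, collect CD27⁺ cells for the coculture, whatever their NK1.1 signal.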